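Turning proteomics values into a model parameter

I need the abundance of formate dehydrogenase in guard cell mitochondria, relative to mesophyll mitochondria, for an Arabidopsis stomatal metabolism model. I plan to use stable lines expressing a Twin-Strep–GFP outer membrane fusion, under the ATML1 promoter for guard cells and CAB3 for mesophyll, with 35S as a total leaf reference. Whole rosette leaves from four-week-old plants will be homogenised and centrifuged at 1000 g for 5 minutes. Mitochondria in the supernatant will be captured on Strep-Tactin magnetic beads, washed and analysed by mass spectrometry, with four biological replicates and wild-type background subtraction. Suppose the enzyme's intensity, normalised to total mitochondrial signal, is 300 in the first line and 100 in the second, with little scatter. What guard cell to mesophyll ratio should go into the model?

Let's start with what the beads select. Affinity capture from a whole leaf is cell-specific only when the tag is confined to the cells we want. CAB3 serves reasonably for mesophyll, but ATML1 is an epidermal promoter, active in pavement cells as well as the stomatal lineage. Our first line therefore yields mixed epidermal mitochondria, and neither wild-type subtraction nor the 35S reference separates them.

Could that mixture still stand in for guard cells? We would need guard cells to dominate it, or pavement cells to have the same enzyme level. The much larger pavement cells probably supply most of the material, and we have no evidence that the levels match. Suppose, roughly, that guard cells contribute a quarter. We would read 300 with both types at 300, with guard cells at 900 and the rest at 100, or with guard cells at 100 and the rest at about 367. Those give ratios of three, nine and one, all with equally little scatter.

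So we cannot get a guard cell ratio from these data, and the value of 3 describes ATML1-expressing epidermis relative to mesophyll. We should repeat the capture with a guard cell promoter such as GC1, and meanwhile vary the parameter widely in the model.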